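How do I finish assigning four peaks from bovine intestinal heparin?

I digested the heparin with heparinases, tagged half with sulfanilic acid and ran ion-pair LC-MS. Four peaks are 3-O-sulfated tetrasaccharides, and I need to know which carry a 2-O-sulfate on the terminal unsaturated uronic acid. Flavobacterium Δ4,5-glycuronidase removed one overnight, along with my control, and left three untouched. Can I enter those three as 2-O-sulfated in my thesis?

Best answer: Those three are still unassigned. A 2-O-sulfate blocks glycuronidase, but 3-O-sulfated tetrasaccharides with a free 2-OH often resist too, even when controls digest completely. The enzyme prefers a neighboring 6-O-sulfate, and bovine intestinal heparin is relatively poor in these. Your cleaved peak does have good support for a free 2-OH.

Test the others with Δ4,5 2-O-sulfatase alone. Dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, add 20 milliunits and leave it for 24 hours at room temperature. Run an untreated aliquot and, ideally, a known 2-O-sulfated tetrasaccharide alongside.

At 265 nm, a 2-O-sulfated peak shrinks while a product 79.96 Da lighter grows at a different retention time, often within an existing peak. An unchanged peak probably has a free 2-OH.

Then record diode-array spectra from your untagged half. Terminal 2-O-sulfation lowers the maximum near 232 nm by about 2 nm, so run known compounds of both types identically. Enter assignments where both tests agree, and label the rest tentative.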